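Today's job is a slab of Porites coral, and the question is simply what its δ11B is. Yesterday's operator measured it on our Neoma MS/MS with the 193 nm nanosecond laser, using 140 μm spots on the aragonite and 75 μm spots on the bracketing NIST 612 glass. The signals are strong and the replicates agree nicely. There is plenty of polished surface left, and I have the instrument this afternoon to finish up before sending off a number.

Those tight replicates could all be high. With this instrument, ablating carbonate more widely than the glass raises δ11B, although plasma loading predicts a drop. I will remeasure with 75 μm spots on both, at identical fluence and repetition rate, and verify accuracy with a known carbonate. Even if the aragonite drills faster, its spot stays at 75 μm, since balancing the mass removed is the wrong target here. I cannot rescue yesterday's numbers with a borrowed correction, because the effect is thinly documented and depends on the material. Running a homogeneous carbonate at both sizes will show how large it is for us.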